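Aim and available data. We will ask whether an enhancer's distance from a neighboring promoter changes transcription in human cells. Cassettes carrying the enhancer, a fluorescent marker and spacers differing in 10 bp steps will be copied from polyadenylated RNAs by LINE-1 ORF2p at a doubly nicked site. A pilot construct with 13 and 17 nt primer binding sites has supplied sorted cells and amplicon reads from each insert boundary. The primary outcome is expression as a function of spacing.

Designed spacing will not be assumed. ORF2p apparently primes on poly(A) despite mismatches, adding tens of bases without silencing the marker. A 13 nt site can leave half the first-strand junctions altered while the other boundary exceeds 95% accuracy.

Production templates will therefore use 30 nt sites, anticipating roughly 80% clean first-strand reads and avoiding the efficiency loss at 50 nt. Because that expectation is provisional, we will score each boundary separately as indel-free over all quality-passing reads, retaining off-size products. Only clones verified by spanning long reads will enter the expression model.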